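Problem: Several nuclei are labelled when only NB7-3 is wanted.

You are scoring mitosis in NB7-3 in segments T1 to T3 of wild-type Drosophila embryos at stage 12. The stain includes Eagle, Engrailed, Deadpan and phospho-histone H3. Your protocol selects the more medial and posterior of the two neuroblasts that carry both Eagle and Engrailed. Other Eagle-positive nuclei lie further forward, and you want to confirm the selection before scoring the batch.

Several neuroblasts express Eagle, so anterior signal is expected. It causes mistaken identity when the target is thoracic NB3-3, because a fifth Eagle-positive neuroblast, provisionally NB3-4, occupies its expected position. NB3-3 must then be recognised as the lateral neighbour lacking Msh. Both of those cells are Engrailed-negative, however, and your selection requires Engrailed. The only candidates are therefore NB6-4 and NB7-3, just as the classical map says. Keep your protocol, select NB7-3 as usual, and report the fraction positive for phospho-histone H3.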